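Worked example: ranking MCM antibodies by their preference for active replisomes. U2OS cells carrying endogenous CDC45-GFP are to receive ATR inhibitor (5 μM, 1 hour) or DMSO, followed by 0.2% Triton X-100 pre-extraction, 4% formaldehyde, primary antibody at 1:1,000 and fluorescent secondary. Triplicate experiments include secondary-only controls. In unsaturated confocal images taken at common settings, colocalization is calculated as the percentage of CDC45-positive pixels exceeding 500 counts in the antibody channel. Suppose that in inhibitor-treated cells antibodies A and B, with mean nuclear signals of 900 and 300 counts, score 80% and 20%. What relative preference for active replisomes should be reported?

Compare the cutoff with each antibody's brightness first. For A, 500 counts is only 0.56 times the nuclear mean, whereas for B it is 1.67 times the mean. An ordinary nuclear pixel therefore passes with A and fails with B, whether or not it contains CDC45.

That effect is large enough to explain nearly everything. As a rough illustration, give both antibodies the same pattern, unrelated to CDC45, with a bell-shaped spread whose standard deviation is 60% of the mean. About 77% of pixels pass for A and 13% for B, close to your scores with no preference at all. Equal dilutions do not equalize affinity or concentration, and secondary-only controls cannot correct this.

Loaded MCM also outnumbers active helicases severalfold, and although ATR inhibition fires extra origins, each confocal spot will still mix active and inactive complexes.

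You should report that relative preference cannot be determined from these scores, and that they do not support a fourfold advantage for A. For each nucleus, divide the background-subtracted mean antibody intensity in CDC45-positive pixels by that in the remaining nucleoplasm, excluding nucleoli. Compare this enrichment with shifted CDC45 masks and with DMSO cells. Your existing images should suffice, and B could rank equal or higher.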